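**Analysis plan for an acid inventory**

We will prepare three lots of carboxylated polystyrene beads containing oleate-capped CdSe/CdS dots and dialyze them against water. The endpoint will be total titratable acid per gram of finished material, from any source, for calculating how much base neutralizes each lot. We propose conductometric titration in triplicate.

Titration suits this endpoint. It would mislead if used to predict amine conjugation, because dot loading can reduce coupling while the acid total grows. Here the total itself is wanted, and every group that consumes base belongs in the result, whatever its origin.

We will titrate each aliquot with standardized sodium hydroxide and locate the equivalence points from the changes in conductivity slope. Acid content will equal base concentration times the volume consumed by the acid groups, divided by dry mass. Each lot's mean and standard deviation will be reported as total acid in µmol/g.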